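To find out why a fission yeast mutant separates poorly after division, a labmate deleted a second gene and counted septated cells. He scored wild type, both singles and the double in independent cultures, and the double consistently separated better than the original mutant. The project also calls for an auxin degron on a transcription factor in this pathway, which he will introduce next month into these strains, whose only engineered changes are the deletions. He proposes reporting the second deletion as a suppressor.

His reading is sound. A degron complicates suppression when it is already on a protein in the cells being scored. It can then lower abundance without induction and alter a mutant's phenotype while wild type looks fine. Here the transcription factor was still unmodified when he made the counts, so no tag could have contributed.

He should subtract the original mutant's fraction of normally separated cells from the double's, estimate uncertainty across his independent cultures, and report the suppression. This claim needs no additional strains or protein measurements.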